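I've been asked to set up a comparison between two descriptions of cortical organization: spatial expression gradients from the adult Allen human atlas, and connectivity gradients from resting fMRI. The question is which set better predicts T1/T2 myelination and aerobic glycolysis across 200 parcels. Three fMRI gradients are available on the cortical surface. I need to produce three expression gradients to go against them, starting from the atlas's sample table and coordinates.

My first instinct is to match the fMRI coverage by filtering the atlas to cortex. But the two sides need to match at evaluation, and filtering before the fit would handicap one of them. Partial least squares learns its gene weights from whatever samples it gets, so removing noncortical tissue reshapes the cortical gradients themselves. In this atlas, that makes them worse at explaining both of my targets. I could end up crediting connectivity with a lead that came from my own filter.

So I'll give PLS every structure, with expression predicting the three coordinates, and take three components. I'll score all samples, pull out the cortical ones afterward, and interpolate their scores onto the surface. Expression scores, fMRI gradients and targets then get averaged in the same 200 parcels. Each target gets two regressions, one on the three expression gradients together and one on the three connectivity gradients, and I'll compare variance explained.

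None of this tells me in advance whether expression will beat connectivity. I'm entering the whole-brain gradients in the comparison and saying so in the methods.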